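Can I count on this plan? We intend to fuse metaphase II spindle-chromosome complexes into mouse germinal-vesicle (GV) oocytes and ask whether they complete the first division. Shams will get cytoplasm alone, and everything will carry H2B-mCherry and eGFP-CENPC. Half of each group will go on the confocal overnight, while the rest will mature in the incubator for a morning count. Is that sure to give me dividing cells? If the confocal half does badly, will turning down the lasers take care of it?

Best answer: You can rely on the incubator half to escape the block. Most mouse GV oocytes given this complex line up their chromosomes on one spindle and then fail to enter anaphase during confocal time-lapse, and filmed shams often fail too. Without imaging, that arrest doesn't appear. You won't get a polar body from every oocyte, but the transfer alone does not stop them dividing.

Turning down the lasers carries no such assurance. It is a sensible first attempt, but the harmful part of the imaging procedure hasn't been pinned down, and it may be something other than light.

I would run it like this:

1. Divide the reporter-injected transfers and shams from every batch between microscope and incubator. That keeps injection and batch quality out of the comparison.
2. Give the incubator dishes no confocal exposure, even for a quick look.
3. Count polar bodies in all four groups at the same time, and make chromosome spreads to confirm segregation.
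4. Judge the transfer by comparing unfilmed transfers with unfilmed shams. The filmed pair can't settle this, because imaging stress cancels only if both are equally sensitive to it.
5. Compare each filmed group with its own unfilmed siblings. Say that the transfer sensitizes oocytes only if filming costs the transfers clearly more than the shams across batches.
6. If you need movies of anaphase, try less light or better chamber conditions. Adopt the new setup only once division recovers toward the level in the incubator dishes.

Keep the movies of stalled cells, since they still show how the chromosomes orient. Expect most transferred dyads on the spindle to be bi-oriented.

So go ahead with your plan. Take the division rate from the incubator groups, and report any arrest confined to the movies as a failure under live imaging.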